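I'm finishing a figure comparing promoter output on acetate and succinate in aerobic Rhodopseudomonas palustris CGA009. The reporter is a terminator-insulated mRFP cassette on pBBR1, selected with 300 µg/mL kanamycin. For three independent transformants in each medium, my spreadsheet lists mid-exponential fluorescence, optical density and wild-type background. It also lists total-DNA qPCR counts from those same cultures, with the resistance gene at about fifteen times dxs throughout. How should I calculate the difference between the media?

Bulk fluorescence reflects both output per plasmid and how many plasmids the culture retains. Kanamycin can let CGA009 fall below one plasmid per chromosome, notably with lacZ cargo or an RSF1010 origin, so gentamicin is the usual starting choice. Your exact construct, however, has about fifteen copies in both media, which rules out that failure here.

Keep kanamycin and analyze normally. Divide fluorescence by optical density, then subtract the corresponding wild-type value for each medium. Calculate the acetate-to-succinate ratio for each transformant, and plot all three ratios with their geometric mean.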